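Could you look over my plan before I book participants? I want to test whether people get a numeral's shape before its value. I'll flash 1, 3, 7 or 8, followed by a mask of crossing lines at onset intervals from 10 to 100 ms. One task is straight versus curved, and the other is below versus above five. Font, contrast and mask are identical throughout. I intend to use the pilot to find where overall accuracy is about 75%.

Spend the pilot on detection of each numeral. Your lines may hide 1 and 7 best. Seeing nothing would then suggest "straight" while saying nothing about value, and pooled accuracy would conceal this.

1. Ask only "present or absent?", with half the trials blank. Interleave numerals and intervals, and jitter the mask's position.
2. Calculate d′ = z(hit rate) − z(false-alarm rate) per person, numeral and interval, with bootstrapped confidence intervals.
3. Where detection is between floor and ceiling, adjust individual contrasts or stroke widths until the numerals agree, then retest. Any remaining gap in the probability of seeing straight and curved numerals can add up to a quarter of that gap to shape accuracy.
4. Use those settings in both tasks, at common intervals that avoid floor and ceiling, and retain a detection block.
5. Compare by AICc a see-or-guess model with one visibility threshold per numeral against one with a threshold per task. If the numeral model wins, a shape advantage need not mean earlier processing.

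This remedy has not been directly tested, so inspect errors by numeral afterwards.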